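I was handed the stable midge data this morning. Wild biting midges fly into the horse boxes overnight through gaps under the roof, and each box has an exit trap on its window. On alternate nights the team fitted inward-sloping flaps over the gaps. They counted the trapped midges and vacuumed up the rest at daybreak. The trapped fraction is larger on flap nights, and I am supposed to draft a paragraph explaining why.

Writing "the flaps redirect midges into the trap" could claim captures that never happened. Fewer midges left in the box would also lift trap/(trap + box). I need flap-to-open ratios for the trap count, box count and total, allowing for stall and date. More trapped with an undiminished total would make redirection plausible. A flat or falling catch with emptier boxes means I report just that, with hindered entry as one possibility. Other groups' experience with such fittings is mixed, so I must check our own counts before choosing.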